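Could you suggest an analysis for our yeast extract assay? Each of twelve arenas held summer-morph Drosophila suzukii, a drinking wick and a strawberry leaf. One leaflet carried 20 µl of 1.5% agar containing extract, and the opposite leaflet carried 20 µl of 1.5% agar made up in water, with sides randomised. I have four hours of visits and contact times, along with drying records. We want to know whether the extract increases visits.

Go ahead with an ordinary paired comparison. These assays can flatter a bait when the control is liquid water, because flies may investigate a moist, raised gel whatever its food value. Your control is the same gel at the same volume, so that response is present on both sides, and the difference measures the effect of adding extract. You need no further control for this question.

1. Subtract control visits from extract visits in each arena, giving twelve differences.
2. Use a paired t test if those differences are roughly normal, or a paired permutation test otherwise. The replicate is the arena.
3. Report the ratio of extract visits to control visits with a confidence interval, for example by resampling whole arenas.
4. Analyse contact time separately, since staying at a droplet is a different behaviour from arriving there.
5. If any droplets dried, repeat the analysis for the period before drying.

A clear excess of visits would show that the extract increases visitation in these arenas. It would not establish attraction over long distances or performance in a crop.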